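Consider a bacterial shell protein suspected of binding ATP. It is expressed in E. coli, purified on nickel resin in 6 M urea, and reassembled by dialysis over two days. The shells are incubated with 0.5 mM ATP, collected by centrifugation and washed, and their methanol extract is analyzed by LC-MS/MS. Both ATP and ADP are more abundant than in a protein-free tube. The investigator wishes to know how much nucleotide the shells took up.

Host ATP and ADP can remain with a protein through denaturation and dialysis. A protein-free tube misses this background, making uptake look too large. Therefore, process the same batch without ATP, alongside plain buffer. For each nucleotide, calculate in moles, using each sample's recovered monomer:

Total occupancy = (shells with ATP − ATP alone)/monomer.

Baseline occupancy = (shells without ATP − buffer)/monomer.

Report both and their difference, accepting uptake only if that difference exceeds replicate uncertainty. Limited evidence suggests trace baselines, which matter chiefly at low occupancy, so measure every preparation.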